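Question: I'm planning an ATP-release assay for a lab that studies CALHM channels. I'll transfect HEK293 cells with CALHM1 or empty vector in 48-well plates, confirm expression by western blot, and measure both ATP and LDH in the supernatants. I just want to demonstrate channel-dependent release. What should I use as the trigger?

Best answer: People usually warn about lysis after transfection, but your LDH readings will expose that. The subtler issue is that a western can't tell you whether a protein has reached its post, and one stuck en route will seem not to work. That may be why the editing enzyme MAD7 does poorly in a yeast with one nuclear import tag and much better with another.

Your channel family has such a case. CALHM6 gives no detectable ATP on brief calcium removal, probably because it is held inside the cell. In macrophages you instead collect for three hours in normal calcium with poly(I:C), LPS and 1 mM ARL 67156.

For that to affect you, your channel would have to be out of reach of the bath. You're expressing CALHM1, which does release ATP from transfected cells when external calcium is removed. Use the standard brief chelation, with calcium-containing wells as the baseline, and compare against empty vector.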